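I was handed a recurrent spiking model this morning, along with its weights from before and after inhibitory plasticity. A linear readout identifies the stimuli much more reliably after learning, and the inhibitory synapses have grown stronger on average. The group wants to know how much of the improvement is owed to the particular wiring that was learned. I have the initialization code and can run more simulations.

My first thought is to shuffle the weights, but that could leave heavily driven cells short of inhibition. A collapse might only mean I broke the network. I need to know whether stronger inhibition alone suffices, since it can recover nearly all the gain. I'll draw fresh weights from the initial distribution, scale inhibition to the trained inhibition-to-excitation ratio, and keep plasticity off. After checking that firing statistics resemble the trained network's, I'll fit a new readout. Only the trained network's held-out advantage over this control counts as evidence for learned wiring.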